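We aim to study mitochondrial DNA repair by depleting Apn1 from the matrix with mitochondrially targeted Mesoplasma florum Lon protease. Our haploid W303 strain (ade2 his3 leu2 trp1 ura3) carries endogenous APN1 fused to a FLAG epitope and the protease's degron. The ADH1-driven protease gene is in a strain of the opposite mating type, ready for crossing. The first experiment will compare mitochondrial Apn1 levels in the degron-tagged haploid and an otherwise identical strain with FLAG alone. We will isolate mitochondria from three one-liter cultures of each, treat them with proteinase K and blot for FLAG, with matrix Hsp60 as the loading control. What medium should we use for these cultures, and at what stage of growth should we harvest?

First ask what is actually in the flasks. Both haploids carry tagged Apn1, and neither contains the Mesoplasma protease, which is still in the mating partner. This experiment therefore asks whether the degron alone changes the amount of Apn1 inside mitochondria. Since much of Apn1 is nuclear and the mitochondrial pool is small, you need a good yield of intact organelles.

That favors a respiratory carbon source, because glucose represses mitochondrial development. One might object that the ADH1 promoter is weaker without glucose. That could matter after the cross, but it drives no protease in these cultures.

Could respiratory growth select against cells with damaged mitochondrial DNA and hide an effect? It does exclude petites, but you are measuring protein abundance without a damaging treatment, and yeast can respire even without Apn1. Should the native matrix protease recognize the degron, the cells ought still to grow, and the blot would reveal the loss. Excluding petites actually helps, since their weaker membrane potential can reduce protein import. I therefore see no need for galactose as a compromise.

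Next come the markers. The tags are chromosomal, so there is no plasmid to maintain, and rich medium supplies the required nutrients. Adenine can run short, however, causing ade2 cells to slow and accumulate red pigment. A supplement prevents that cheaply.

Finally, consider timing. Growing to saturation gives more cells, but their walls resist digestion, and harsher handling can rupture mitochondria and expose Apn1 to proteinase K. Starvation may also shift both Apn1 and Hsp60. Harvesting glucose cultures near the diauxic shift would make small timing differences matter. A liter of exponentially respiring cells should provide ample material for blotting.

I would use 1% yeast extract, 2% peptone, 3% glycerol and 2% ethanol, with adenine at about 80 mg per liter, shaking well at 30 °C. Grow the starters in the same medium, allow at least four doublings after dilution, and harvest all six cultures in mid-log phase at a matched OD600 of about 1.5. I am confident that this conventional preparation suits the comparison.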